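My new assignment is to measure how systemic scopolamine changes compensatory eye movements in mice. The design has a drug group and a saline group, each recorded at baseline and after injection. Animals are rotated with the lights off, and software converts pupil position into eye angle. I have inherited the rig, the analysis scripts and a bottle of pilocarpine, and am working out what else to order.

These traces come from locating a pupil kept small by pilocarpine acting on the muscarinic sphincter. Scopolamine blocks that route, so a stronger muscarinic drop would still be competing with it. I need to reduce the dilator's noradrenaline supply too. I will order brimonidine 0.2%/timolol 0.5% and pair it with pilocarpine for both groups, from baseline onward, to avoid confounding the comparison. Since the benefit is only reported experience, I will first check pupil size under scopolamine in darkness, settling on the least that works and watching for drowsiness.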